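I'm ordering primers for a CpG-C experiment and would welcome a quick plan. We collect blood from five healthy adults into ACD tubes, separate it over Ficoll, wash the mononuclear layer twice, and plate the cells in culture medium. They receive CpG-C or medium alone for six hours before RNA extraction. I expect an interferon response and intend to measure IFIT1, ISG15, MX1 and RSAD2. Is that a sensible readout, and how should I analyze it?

Your cells are separated and washed before they meet the CpG-C, so this is a PBMC stimulation and your readout is appropriate. The case for caution arises when CpG-C or ORN-8L goes directly into diluted ACD whole blood for six hours. There, these oligonucleotides can give mainly IL-1/NF-κB inflammation with little interferon, although results differ across labs and anyone using whole blood should pilot it. You have removed that matrix, and CpG-C is a well-established interferon inducer in PBMCs.

Go ahead with the four primer pairs and stable reference genes. Stimulate fresh cells at the supplier's recommended concentration, keeping a medium well for every donor.

For each target, subtract the reference Ct to obtain ΔCt. Subtract the same donor's medium ΔCt from the stimulated ΔCt to obtain ΔΔCt, and calculate fold induction as 2^(−ΔΔCt), provided amplification efficiencies are close to 100%. Report those values and the percentage of targets that at least double. Confirm the expected rise with your first donor, then process the others the same way.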